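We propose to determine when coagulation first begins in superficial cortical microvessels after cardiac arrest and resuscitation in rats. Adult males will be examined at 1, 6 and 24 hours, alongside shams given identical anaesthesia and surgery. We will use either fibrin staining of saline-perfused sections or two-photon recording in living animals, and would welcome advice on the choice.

Reviewers will ask about clotting caused by surgery, but your matched shams address that.

My concern is that one method empties the vessels before inspecting them, and anything weakly held can escape during a separation. Protein chemists risk this when a digested complex sheds a labelled fragment in a gradient and they analyse only the main peak. In mouse cerebral malaria, the first coagula are mobile and transient, and perfusion probably removes them. I can only suspect that in your rats, but it would make onset appear too late.

Use live recording, so that the date does not depend on surviving perfusion. Pilot the fluorescent fibrinogen dose for rats, keep heparin out of the catheters, and record for 15–45 minutes, scoring moving and fixed aggregates separately. Then perfuse and stain the same brains. An early excess over shams that appears only in life would indicate that sections miss the first stage.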